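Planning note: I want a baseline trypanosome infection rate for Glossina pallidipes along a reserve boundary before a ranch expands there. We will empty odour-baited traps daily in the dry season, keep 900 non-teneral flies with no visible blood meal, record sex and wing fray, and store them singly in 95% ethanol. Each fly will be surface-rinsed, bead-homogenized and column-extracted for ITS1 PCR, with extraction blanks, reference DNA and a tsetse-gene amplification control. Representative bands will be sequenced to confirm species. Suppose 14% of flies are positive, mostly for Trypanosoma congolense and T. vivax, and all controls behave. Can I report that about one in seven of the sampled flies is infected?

With 900 flies, 14% is 126 positives, giving a 95% interval of roughly 12% to 16%, somewhat wider if positives cluster by trap. Precision is therefore adequate. Single storage, rinsing and clean blanks make substantial contamination unlikely, the tsetse control argues against failed extraction or gross inhibition, and sequencing supports the species calls. Trap and seasonal biases limit extrapolation, but your statement concerns only the sampled flies.

The harder issue is what separates a positive fly from a negative one. It may have an established infection, or it may simply have fed recently on an infected animal. Every non-teneral fly has fed, and most ingested trypanosomes fail to establish. Their DNA can remain detectable for days, and a multicopy target such as ITS1 needs very little template. Excluding visible blood meals reduces this contribution, but hungry flies entering traps are often only a few days past their last feed.

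Whole-fly homogenates cannot separate these cases. T. vivax develops in the mouthparts, so its DNA in the midgut would suggest a meal residue, but homogenization loses that location. Your controls and sequences would look equally good either way, because the parasite DNA is real. The size of the excess is unknown, and it need not stay constant: once cattle arrive, a change in how often flies ingest parasitaemic blood could shift PCR positivity without a matching shift in established infections.

Since you want an infection baseline, dissect a random subset of a few hundred flies while fresh, examining mouthparts, midgut and salivary glands for live parasites, and run the same PCR on their tissues. Microscopy misses some light infections, but it provides a direct, conservative estimate to set beside the molecular one.

As planned, calling one in seven infected carries a real risk of overstatement. Report that trypanosome DNA was detected in about one in seven sampled flies, and reserve the infection rate for the dissections.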